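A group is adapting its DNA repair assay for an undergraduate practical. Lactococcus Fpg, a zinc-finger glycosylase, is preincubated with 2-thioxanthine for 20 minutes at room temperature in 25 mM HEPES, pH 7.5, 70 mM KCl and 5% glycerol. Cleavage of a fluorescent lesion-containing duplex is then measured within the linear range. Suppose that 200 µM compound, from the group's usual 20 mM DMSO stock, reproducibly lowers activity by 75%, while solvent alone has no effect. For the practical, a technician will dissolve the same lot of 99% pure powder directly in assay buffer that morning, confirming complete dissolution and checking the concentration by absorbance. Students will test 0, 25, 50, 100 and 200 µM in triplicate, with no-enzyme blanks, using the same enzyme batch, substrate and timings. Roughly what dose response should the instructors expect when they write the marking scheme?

The enzyme, substrate and timings are unchanged, and the technician's checks rule out undissolved powder or a wrong concentration. DMSO alone does nothing, so its absence should not affect Fpg directly. I can carry the 75% figure over, then, provided the two solutions contain the same inhibitor. Do they?

2-Thioxanthine has a thiocarbonyl group that can tautomerize to a thiol and be oxidized to a disulfide. DMSO is a mild oxidant of such sulfur compounds, and a concentrated stock, especially one stored and reopened, gives that reaction an opportunity. Fpg is vulnerable to the product, because it binds DNA using a zinc finger held together by four cysteines. A reactive disulfide can attack those cysteines and release the zinc. The listed buffer contains no reducing agent to prevent this, and the preincubation allows twenty minutes for it.

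Very little oxidation would be needed. If 1% of the compound at 200 µM had dimerized, there would be 1 µM disulfide, well above the nanomolar enzyme concentrations usual in such assays. The solvent control would miss this because it contains no thioxanthine, and reproducibility would follow from stocks being handled alike. Neither the powder's purity nor an absorbance reading tells me what minor products form in DMSO.

Powder dissolved in buffer that morning should contain much less disulfide. If that species causes the inhibition, students will see similar activity at all five concentrations, and a scheme demanding a fall to 25% activity would penalize correct work. The parent compound could inhibit by binding the enzyme itself, and I do not know the stock's age, so I regard loss of potency as likely but not certain.

I would draft the scheme around a flat or shallow response, with activity near the control even at 200 µM, and award marks for sound interpretation. Before it is finalized, I would have the technician run the fresh solution beside the usual stock once, so that the numbers come from the preparation students will actually use.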